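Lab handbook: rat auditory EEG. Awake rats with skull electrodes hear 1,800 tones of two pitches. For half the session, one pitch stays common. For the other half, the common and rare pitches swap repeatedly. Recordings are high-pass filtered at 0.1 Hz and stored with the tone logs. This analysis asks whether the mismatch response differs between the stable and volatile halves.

1. Label every pitch change following at least two identical tones as a deviant, in both halves. Demanding the conventional five leaves about 50–60 trials per tone type and half. That can show a clear mismatch yet miss its modulation, which is smaller and has twice the error.
2. Take each run's third tone as the standard, so that minimum history matches and counts stay comparable.
3. Count clean trials in all four cells. Each rat's interaction has standard error σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), and our gentle filter leaves drift that raises the single-trial noise σ.
4. Prespecify two tones as primary and five as a sensitivity analysis, and compare confidence intervals. A similar but less precise estimate under five suggests low power.
5. Repeat with preceding run lengths matched between halves, because local repetition could mimic a context effect.

Support for this rule comes from one human paradigm, so use steps 4 and 5 to check it in rats.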